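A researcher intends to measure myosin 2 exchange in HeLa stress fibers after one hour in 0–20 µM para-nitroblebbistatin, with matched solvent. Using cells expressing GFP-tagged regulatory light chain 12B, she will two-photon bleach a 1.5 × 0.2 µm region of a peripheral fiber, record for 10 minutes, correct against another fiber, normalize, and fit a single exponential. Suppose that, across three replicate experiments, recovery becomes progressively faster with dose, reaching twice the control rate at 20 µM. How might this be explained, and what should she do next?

Fluorescence returns to a bleached stress fiber as bleached myosin leaves and fluorescent myosin replaces it. Free myosin diffuses across such a small region within roughly seconds or less, so recovery over minutes mainly reports release from the fiber and reincorporation. Para-nitroblebbistatin holds myosin heads in a state that binds actin weakly by slowing phosphate release. It is also photostable and essentially nonfluorescent, which suits this measurement.

The GFP is on a non-covalently bound light chain, so could that subunit be exchanging by itself? To explain the result, it would have to leave the heavy chain within minutes and do so faster with the drug. Regulatory light chains bind the myosin neck tightly and exchange slowly under physiological conditions, while the inhibitor binds in the motor domain, away from that interface. The label is therefore a reasonable reporter of whole myosin here.

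The likely explanation is that inhibition shortens myosin's residence in the fiber. Active heads attach strongly to actin, and resisting load prolongs their attachment by slowing ADP release. With increasing dose, fewer heads are strongly bound and fiber tension falls, so myosin is released and replaced more readily. A doubled rate means a halved recovery half-time and, for exchange limited by release, about half the residence time. The graded response across three experiments supports the conclusion that motor activity stabilizes myosin 2 in peripheral fibers.

Next, she should plot the rate constant and mobile fraction separately against dose, using each experiment as a replicate, and estimate the half-maximal concentration if the response approaches a plateau. She should then measure traction force or fiber recoil over the same doses to see whether exchange tracks the loss of tension. Lowering tension without the drug, for example on softer substrates, would test whether unloading alone is enough to accelerate exchange.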